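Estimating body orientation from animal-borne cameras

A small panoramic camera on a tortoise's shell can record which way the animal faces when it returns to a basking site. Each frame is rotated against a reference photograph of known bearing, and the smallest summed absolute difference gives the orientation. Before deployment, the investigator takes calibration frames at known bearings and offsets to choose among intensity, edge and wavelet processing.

Such frames are taken from near the ground in sunshine, so they contain dark plants against a large, bright sky. Moving the camera shifts nearby outlines most, and every pixel that switches between plant and sky adds a large difference. Raw intensities thus carry a handicap that edges and wavelet details, which are zero over uniform sky, can partly escape.

1. Threshold the sky using the greyscale histogram, checking that pale rocks are spared.
2. Zero it in the reference and every frame, and confirm that this lessens its contrast with terrain.
3. Evaluate raw pixels, adjusted pixels, edges and first-level vertical Haar detail magnitudes at 0.5, 1, 2 and 4°/px.
4. Record the offset where 10% of bearings are over 22.5° wrong.
5. Because shells tilt, repeat with 5° and 10° of pitch and roll.

Step 2 matters most. At 1°/px it can make roughly the poorest option as good as edges and better than wavelets, so adopt extra processing only if it beats adjusted pixels. Any wavelet benefit is likelier to come from sharp distant detail than from smoothing. Field evidence is sparse, so let the calibration decide.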